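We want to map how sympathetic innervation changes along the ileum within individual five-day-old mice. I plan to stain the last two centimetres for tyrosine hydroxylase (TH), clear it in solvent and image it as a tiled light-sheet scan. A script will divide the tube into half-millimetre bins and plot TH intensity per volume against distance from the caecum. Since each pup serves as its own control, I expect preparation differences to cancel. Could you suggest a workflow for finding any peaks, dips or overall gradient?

Comparing within a pup cancels only what is shared along its whole segment. Cleared neonatal mouse ileum can lose outer wall in places, together with the myenteric plexus, and still appear undamaged. Axon bundles also shine intensely where they come in from the mesentery. Both features are local, so your script could present them as changes in innervation.

These are qualitative findings from images, and their numerical effect is unsettled. A bundle may create a peak. A stripped patch may create a dip, but it also takes away weakly fluorescent muscle, so the bin could read normally or even high. You therefore can't screen for damage by looking for odd points on the plot.

1. Record autofluorescence as well as TH in every tile, keep the settings constant, and stitch the scan.
2. Build a 3D surface of the entire segment from autofluorescence.
3. Travel along it, examining the full circumference for areas where the outer coat ends and the submucosal plexus is open to view. Do this for every pup before looking at its profile.
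4. Resolve doubtful areas in orthogonal autofluorescence slices. A true gap appears as an interruption of the muscle coat and should be excluded.
5. Make a mask containing only wall with two complete plexuses.
6. Subtract incoming bundles from the mask, paying particular attention to the mesenteric edge. Subtract mucosa and luminal contents too.
7. Apply your bins using the original distances from the caecum, so that exclusions don't shift positions.
8. In each bin, divide summed TH intensity inside the mask by the mask's volume. Enter bins with no qualifying wall as missing, never as zero.

Set aside time to review the masks by hand, then have the script fit each pup's gradient and locate peaks and dips from the masked bins alone.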